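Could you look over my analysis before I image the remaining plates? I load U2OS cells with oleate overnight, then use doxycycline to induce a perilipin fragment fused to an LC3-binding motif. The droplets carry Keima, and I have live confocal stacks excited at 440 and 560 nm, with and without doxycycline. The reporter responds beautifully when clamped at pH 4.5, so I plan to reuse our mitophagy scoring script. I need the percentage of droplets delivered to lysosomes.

Your priority is to find out how many delivered droplets Keima actually detects. Heavy lipid delivery can weaken lysosomal acidification, so the script may miss the most in your induced wells. Keima should be about 99% in its acidic form at pH 4.5 but only half at pH 6.5, so passing the clamp settles little.

1. Add a baseline expressing equal amounts of an adaptor unable to bind LC3. The perilipin fragment alone can increase fat storage.

2. Segment on the sum of both channels, subtract background, and compute R = I560/I440. Start with a cutoff at the 99th percentile of droplet ratios in neutralized cells. Use it throughout, and plot complete distributions.

3. In every condition, image a neutral lipid stain and tagged LAMP1, spectrally separated from each other and from Keima. Score enclosure in three dimensions. Do not demand LysoTracker staining, since that also depends on acidity.

4. Make the key correction separately for each condition. Find the fraction above the cutoff among enclosed droplets (s), free droplets (b), and all droplets (p). The estimated fraction inside lysosomes is (p − b)/(s − b). If s is close to b, use enclosure counts. Stacks lacking LAMP1 support only an "acidified fraction."

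5. Extend your clamps across pH 4.5–7.5 and compare the pH around enclosed droplets between conditions. Skip brightness corrections that assume pH 4.5. Starvation will not clarify matters, because it boosts acidification and autophagy together.

6. Test for lysosomal exocytosis. Stain unpermeabilized cells for surface LAMP1, and assay triglyceride in cells and serum-free medium after about six hours. TRPML1 or SYT7 knockout should abolish the induced secretion. If lipid is leaving, your percentage describes current residence and understates total delivery.

This plan needs validating in your cells, as it rests mainly on synthetic tethering and uncalibrated pH dyes. If s proves high everywhere, a simple threshold will do.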